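Read hastily, faint staining with the antibody MEM154 says that a cell line carries the F variant of the receptor CD16A, since only the V variant binds strongly. But engineered V lines can stain faintly too, probably because they display so little receptor. I take from this that a shortage can pass for a difference in kind.

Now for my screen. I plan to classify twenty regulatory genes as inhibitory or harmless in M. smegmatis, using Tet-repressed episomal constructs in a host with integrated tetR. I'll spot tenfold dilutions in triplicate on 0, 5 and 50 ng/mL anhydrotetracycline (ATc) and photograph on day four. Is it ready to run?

I too would be assigning a category from a signal that disappears when protein is scarce. Healthy growth is my faint stain, and an underexpressed inhibitor is my mislabelled V line. Sequencing settles the receptor question, but it can't tell me what a protein does to growth.

So the plan needs a second arm. Induced cells can make less protein than cells with no TetR, and raising ATc or weakening the repressor may still miss a gene. I'll electroporate equal amounts of every construct into a TetR-free batch, with empty vector and a known inhibitor. Normal yields in the uninduced TetR host will vouch for the DNA. Inhibitors should cut colony yield a thousandfold or more, and the others up to about twelvefold. I'll draw a provisional line at a hundredfold and accept a repeatable positive from either arm.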